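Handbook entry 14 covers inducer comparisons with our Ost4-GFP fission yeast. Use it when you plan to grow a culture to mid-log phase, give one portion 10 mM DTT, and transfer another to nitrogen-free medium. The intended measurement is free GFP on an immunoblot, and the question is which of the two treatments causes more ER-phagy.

1. Book the microscope along with the blot. GFP release needs both delivery and proteolysis, and in fission yeast DTT can give less release than starvation despite more autophagosomes carrying membrane. The basis is a solitary comparison without matching strains or timing, but we do not rank on bands alone.
2. Use wild-type reporter cells with Cpy1-mCherry, so that you can identify vacuoles.
3. Image and blot each flask at 12 and 24 hours. Sharing samples keeps strain and timing from explaining any disagreement.
4. Measure the vacuolar fraction of GFP. This is informative whether DTT hinders proteases or slows fusion, both of which are possible.
5. Read the assays together. Reduced cleavage under DTT with equal or greater vacuolar signal points to impaired proteolysis. Record a reduction in both as lower delivery.
6. Keep any electron microscopy counts from fsc1Δ cells separate, because they measure capture before fusion.
7. Try delivery as your first ranking. Enter the treatment with the higher vacuolar fraction at each time in your notebook, with the matching blot beside it.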